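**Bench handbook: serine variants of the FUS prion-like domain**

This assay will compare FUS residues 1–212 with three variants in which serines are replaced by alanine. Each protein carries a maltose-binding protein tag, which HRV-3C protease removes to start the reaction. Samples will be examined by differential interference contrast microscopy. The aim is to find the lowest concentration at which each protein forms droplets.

Keep the samples sealed and score all four proteins 12 hours after adding protease. The purified FUS domain can remain clear for about 10 hours before droplets appear, probably because nucleation is slow. A clear chamber at one or two hours is therefore not necessarily below the threshold.

1. Concentrate the proteins in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA. Leave the tags on, because they keep the stocks soluble.
2. Make a concentration series for each, extending to about 300 µM for weakly interacting variants, which need more protein to condense.
3. Add 1 µM protease, load the chambers and seal them at once, since water loss raises the protein concentration.
4. Check a separate aliquot for digestion after about 30 minutes, so that failed cleavage is not mistaken for solubility.
5. Hold at 20°C and image every series at 12 hours, so that you compare samples of equal age.
6. Because condensation may still be developing, record each protein's lowest droplet-containing concentration as "apparent threshold at 12 hours, 20°C."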